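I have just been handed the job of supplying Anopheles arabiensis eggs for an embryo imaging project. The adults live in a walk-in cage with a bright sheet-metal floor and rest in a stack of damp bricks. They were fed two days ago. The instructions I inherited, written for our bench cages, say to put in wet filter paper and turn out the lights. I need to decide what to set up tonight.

Darkness could cost me eggs. In cages like this, Anopheles gambiae often lay on the shiny floor, probably taking it for water. The remedy is to put the dish beside the shelter and keep a faint lamp trained on it until morning, so I will try that, using an untimed socket.

The evidence is limited even for gambiae, and I must validate it for arabiensis. I will alternate lit and unlit collections, scale up counts from precleaned floor patches, and compare dish eggs divided by dish plus floor eggs.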